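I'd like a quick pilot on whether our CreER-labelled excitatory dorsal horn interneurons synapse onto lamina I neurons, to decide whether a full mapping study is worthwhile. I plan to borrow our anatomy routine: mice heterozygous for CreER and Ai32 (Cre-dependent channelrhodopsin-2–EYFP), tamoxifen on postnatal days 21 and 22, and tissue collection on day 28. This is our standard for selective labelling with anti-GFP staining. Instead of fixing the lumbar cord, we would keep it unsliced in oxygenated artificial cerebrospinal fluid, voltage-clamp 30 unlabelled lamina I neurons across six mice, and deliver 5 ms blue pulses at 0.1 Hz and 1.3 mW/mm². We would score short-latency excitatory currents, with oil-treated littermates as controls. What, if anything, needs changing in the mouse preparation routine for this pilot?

For this pilot to guide a decision, an absence of currents must mean that connections are scarce. That requires the light to make labelled interneurons release transmitter reliably.

Tamoxifen can affect ion channels and oestrogen signalling as well as activating CreER, but levels should have fallen substantially after six days, and it would not create light-locked currents. Oil-treated littermates address tamoxifen-independent recombination and light artefacts. Pulses of 5 ms every ten seconds give negligible heating and allow substantial channel recovery. Leaving the cord unsliced preserves connections and keeps lamina I accessible, although overlying tissue and myelin scatter blue light before it reaches deeper interneurons.

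The interval after tamoxifen does two jobs. It allows recombination, and it sets how long channelrhodopsin can accumulate. Six or seven days suffices for anatomy because antibody staining amplifies a small amount of EYFP. Firing a neuron has no such amplification and needs many low-conductance channels in the membrane. Here they come from one Ai32 allele, active for less than a week, and levels are expected to keep rising for some weeks. Moreover, 1.3 mW/mm² is only around the half-activating intensity for this channel before any tissue losses.

Cells could therefore stain convincingly yet remain below threshold. All 30 recordings could be negative despite real connections, and the oil controls would look identical. Brighter light might help, but cannot compensate for too few channels once they saturate.

Giving tamoxifen earlier would lengthen the interval while keeping the tissue young, but the driver may mark a different population earlier in development, sacrificing the established selectivity. Collecting later preserves that selectivity. Older cord is more myelinated and harder to patch, but that cost is visible at the rig, whereas inadequate expression would pass for a biological result.

Keep tamoxifen on days 21 and 22, and move collection to about four weeks later, around day 50, for both groups. Since that interval is an estimate, first record from a few EYFP-positive interneurons in cell-attached mode in the unsliced cord, and begin scoring lamina I neurons only once the pulses are shown to evoke reliable spikes.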